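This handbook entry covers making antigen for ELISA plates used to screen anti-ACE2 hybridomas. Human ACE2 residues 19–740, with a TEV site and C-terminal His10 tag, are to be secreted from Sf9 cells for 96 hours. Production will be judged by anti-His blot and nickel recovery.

Both readouts count only tagged molecules. This zinc carboxypeptidase removes its own tag in culture, so normal secretion looks poor.

1. Express T371W, because blocking the substrate pocket preserves the tag. Expect roughly 10 mg/L.
2. Omit EDTA, which would cut that yield at least tenfold.
3. Compare antibody binding with wild type, since an epitope could be altered.
4. For activity tests, grow wild type with 1 mM EDTA from infection to protect its tag, and restore zinc before assaying. Budget for 1 mg/L or less.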